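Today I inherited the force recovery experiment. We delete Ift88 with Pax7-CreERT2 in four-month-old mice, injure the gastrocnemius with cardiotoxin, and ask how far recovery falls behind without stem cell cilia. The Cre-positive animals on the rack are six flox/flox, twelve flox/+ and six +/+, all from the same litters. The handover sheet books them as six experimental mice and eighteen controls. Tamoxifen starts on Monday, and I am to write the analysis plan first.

Eighteen controls sounds generous, but twelve of them will have only one working Ift88 allele in their stem cells after tamoxifen. Such mice can have fewer ciliated stem cells and poorer repair. I really have six controls, twelve partial-loss animals and six knockouts.

Would the bigger group be worth some bias? Pooling multiplies the difference by (1 − ph), where p is the heterozygous share of controls and h is their share of the knockout deficit. My p is 2/3, so an h of 0.5 would leave two thirds of the effect. Once h passes roughly 0.3, that shrinkage costs more power than tripling the controls gains.

My plan is as follows.

1. I will give all three genotypes tamoxifen and specify flox/flox against +/+ as the primary comparison.
2. I will record tetanic force before injury and on days 7 and 14, expressing each value relative to that mouse's baseline. The effect is the gap between groups, because controls may still be weak too.
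3. I will report heterozygotes on their own, with h = (control − heterozygote)/(control − knockout).
4. I will use this cohort to size the next, with n ≈ 16(SD/difference)² for 80% power at 5% significance. Two flox/+ parents, one of them Cre/+, must produce about 8n pups.
5. I will isolate about 20 fibers from the uninjured leg of at least four mice per genotype and stain for PAX7, FOP and detyrosinated tubulin. A FOP dot marks only the base, so a cilium requires a tubulin-positive shaft. I will classify cilia as absent, shorter than 1 µm or longer, then compare each mouse's percentages. Simply spotting some cilia would miss a partial loss.

There is little evidence on how large h is, and my own estimate will be noisy. I am therefore recording now that a nonsignificant heterozygote result will not change the grouping.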